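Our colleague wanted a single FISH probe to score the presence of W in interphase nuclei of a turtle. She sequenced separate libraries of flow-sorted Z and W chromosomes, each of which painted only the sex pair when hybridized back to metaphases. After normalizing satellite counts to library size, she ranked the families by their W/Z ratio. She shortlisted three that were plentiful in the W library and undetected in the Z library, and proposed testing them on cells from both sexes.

Her shortlist is sound. Ratios mislead when they come from whole female and male genomes, where autosomal copies dilute W enrichment and autosomal polymorphisms imitate it. That situation calls for reserving probes for abundant families regardless of bias. Her libraries came from sorted sex chromosomes, so autosomal amounts do not drive the ranking, and scoring presence in nuclei requires no information about arms. She should proceed with the three candidates and keep whichever gives a clear signal in females and none in males in her planned test.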